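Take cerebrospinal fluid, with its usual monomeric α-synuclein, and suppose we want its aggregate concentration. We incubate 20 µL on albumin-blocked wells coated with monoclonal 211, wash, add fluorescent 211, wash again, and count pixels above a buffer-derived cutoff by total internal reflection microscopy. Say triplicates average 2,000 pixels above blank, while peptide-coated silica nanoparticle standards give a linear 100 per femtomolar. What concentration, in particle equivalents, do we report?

I start with what lands on the surface. Antibody 211 captures both monomers and aggregates, and monomer is far more abundant, so could it add pixels? Each monomer has only one 211 epitope. Once the capture antibody occupies it, fluorescent 211 has nowhere to bind, whereas an aggregate offers spare copies. Monomer stuck directly to the well could be labelled, but blocking and washing limit that, and isolated labels should mostly fall below the cutoff.

Could monomer instead fill the capture sites and leave aggregates to be washed away? At roughly 1 ng/mL, or 70 pM, the 20 µL contains about 1.4 fmol. An antibody-coated well offers roughly a hundred femtomoles of sites or more, so monomer would need to be many tens of times more abundant to compete seriously.

Finally, I follow the captured aggregates into the image. Their size and accessible epitopes determine how many pixels each lights up, and very small ones may be missed. They need not match the silica particles in capture efficiency or brightness. That limits conversion to an absolute aggregate count, but reporting in particle equivalents already allows for it.

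The blank has been subtracted, so I divide 2,000 pixels by 100 pixels per femtomolar. With undiluted fluid and standards processed identically, I would report 20 fM α-synuclein aggregates in silica nanoparticle equivalents, with no monomer correction.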